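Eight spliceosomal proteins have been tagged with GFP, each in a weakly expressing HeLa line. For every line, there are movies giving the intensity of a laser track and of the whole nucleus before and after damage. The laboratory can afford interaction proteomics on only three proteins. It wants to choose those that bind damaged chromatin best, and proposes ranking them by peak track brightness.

Consider what puts fluorescence in a track. Let T be the tagged protein concentration and f the fraction free to move. With unsaturated damage sites at concentration S and association constant K, the bound concentration is roughly S × K × f × T.

From background-subtracted intensities, calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. This divides out T, leaving approximately

R − 1 ∝ S × K × f.

Peak height therefore ranks binding only when free fractions are similar. A strong binder almost wholly engaged in splicing could finish last.

Before choosing, try to raise f for each protein. Compare vehicle with separate one-hour treatments of 50 μM DRB and 100 nM spliceostatin A, and add cells expressing two to four times more. Keep a flat candidate in contention if all three lift R above the noise in undamaged regions. Check for release by photobleaching undamaged nuclei, where recovery should accelerate.

Judge subunits individually, since inhibition can also deepen exclusion, as with SF3A3. The model rests on narrow evidence, and an induced stripe does not establish normal endogenous accumulation.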